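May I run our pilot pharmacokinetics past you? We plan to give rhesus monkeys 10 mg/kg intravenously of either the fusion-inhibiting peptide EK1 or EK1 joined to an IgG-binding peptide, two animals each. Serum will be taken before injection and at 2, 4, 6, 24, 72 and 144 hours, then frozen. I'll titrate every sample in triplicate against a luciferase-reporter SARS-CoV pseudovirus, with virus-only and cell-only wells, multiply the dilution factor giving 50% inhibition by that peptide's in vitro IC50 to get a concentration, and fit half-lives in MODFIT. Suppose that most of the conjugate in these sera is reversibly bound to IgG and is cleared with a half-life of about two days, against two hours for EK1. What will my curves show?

Multiplying an inhibitory dilution by an IC50 is a method built for freely dissolved inhibitors. It assumes that potency stays constant between samples and that the drug supplies the activity. EK1 fits that description, while your conjugate needs a closer look because it travels on IgG.

Binding could change its potency, and you can't assume dilution releases it all, since serum IgG is roughly 70 µM and remains substantial at modest dilutions. However, a constant potency penalty changes the calculated concentrations without changing the log-linear slope. To erase a 24-fold half-life difference, the bound form would have to be almost inactive and unavailable, or its potency would have to shift greatly between samples. That is unlikely here: the tag binds IgG through a separate segment from the inhibitory helix, and reversible binding allows exchange during incubation. Some bending of the curve is more plausible than its disappearance.

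Serum itself can inhibit pseudovirus at low dilutions, creating a false tail. Your dose should give initial concentrations of roughly tens of micromolar, comfortably above the usual inhibitory range, so this mainly affects late samples. Your pre-injection sera define that floor. Active fragments are a smaller concern, because any that lose the tag should clear quickly, like EK1.

I expect your curves to show the half-life extension clearly. EK1 should halve between 2 and 4 hours, halve again by 6, and be at background by 24. The conjugate should decline with a half-life of about two days, retaining roughly 70%, 35% and 13% of its early level at 24, 72 and 144 hours, or somewhat less after initial distribution. Fit only points above the pre-injection floor, and report concentrations as activity equivalents. If you need absolute values, calibrate with each peptide spiked into pre-injection serum.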